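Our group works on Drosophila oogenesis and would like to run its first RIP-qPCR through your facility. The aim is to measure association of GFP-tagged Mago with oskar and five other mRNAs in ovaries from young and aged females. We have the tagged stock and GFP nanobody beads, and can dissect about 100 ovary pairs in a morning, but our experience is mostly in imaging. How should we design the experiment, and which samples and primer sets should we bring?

I would run a native GFP RIP on both ages with three or four independent biological replicates, after a pilot on young flies. Use a GFP-only stock as the negative control at each age, ideally with similar expression. Untagged flies will do, but only control for bead background.

For the pilot, try 50 and 100 ovary pairs per IP with about 25 µl of bead slurry. Dissect in cold PBS, snap-freeze in batches every 20 to 30 minutes, and store at −80 °C. Lyse in buffer containing 150 mM salt, 0.5% NP-40, and RNase and protease inhibitors. Save 10% as input, bind for one to two hours at 4 °C, and wash four or five times. Confirm recovery of GFP-Mago, and ideally Y14, by western.

Please bring the following:

- Bring pilot ovaries from both genotypes first. The main experiment needs at least 12 pools, covering two ages, two genotypes and three replicates.
- Design primers for oskar and your five other mRNAs, giving 80 to 150 bp products at 90 to 110% efficiency. For oskar, span the first exon junction, where splicing is required for localisation.
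- Add primers for two candidate negatives, such as an intronless histone mRNA and a mitochondrial mRNA. RpL32 is spliced and may carry Mago, so it is an unsafe negative. Even intronless mRNAs can bind exon junction complex proteins weakly, so normalising to them can understate enrichment. This varies with transcript and protocol and may not apply in ovaries, so check in the pilot that each candidate stays near the GFP control.

Use DNase, random priming and no-RT controls. Calculate percent input for each transcript, taking the same amplicon in the GFP control as background, then compare ages on the ΔCq values. Proceed from the pilot if oskar recovery clearly exceeds both the GFP control and the mitochondrial mRNA. If it doesn't despite good protein recovery, check RNA integrity and Y14 association before trying light formaldehyde crosslinking.

Your main confounder is egg chamber stage, since older females often have fewer developing chambers and retain mature eggs. Match mating status, give both groups fresh yeast for two days, and dissect both ages in each session. Your imaging will help here: stage a few DAPI-stained ovaries from every cohort and check posterior GFP-Mago localisation.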